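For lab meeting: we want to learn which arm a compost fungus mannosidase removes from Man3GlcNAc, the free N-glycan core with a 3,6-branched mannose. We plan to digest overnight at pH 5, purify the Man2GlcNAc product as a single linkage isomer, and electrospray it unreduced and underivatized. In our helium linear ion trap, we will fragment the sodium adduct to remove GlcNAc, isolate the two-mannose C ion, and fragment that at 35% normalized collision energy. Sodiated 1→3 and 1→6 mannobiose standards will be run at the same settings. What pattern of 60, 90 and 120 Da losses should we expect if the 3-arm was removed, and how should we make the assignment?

If the 3-arm is removed, I am left with Manα1→6Manβ1→4GlcNAc, whose sodium adduct is at m/z 568. Losing the GlcNAc residue, 203 Da, gives the C ion at 365, effectively sodiated 1→6 mannobiose with the branching mannose as its reducing end.

That ring can open and undergo retro-aldol cleavage. A substituent on carbon 6 is retained through losses of two, three or four carbons, so I expect m/z 305, 275 and 245, usually with the 60 Da loss strongest and the 120 Da loss weakest. A 1→3 linkage should instead give mainly the 90 Da loss among its cross-ring products, with little 60 or 120, alongside water loss and glycosidic cleavage.

Could the C ion behave differently from a standard because it is born hot? It is off resonance once formed, and at around a millitorr of helium it undergoes roughly ten collisions per millisecond. The tens of milliseconds spent in activation and isolation should largely cool it before the next excitation. It may retain the β configuration while the standards are anomeric mixtures, which can shift water loss and relative intensities, but that does not change which cross-ring cleavages the linkage allows.

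Could I isolate the wrong thing? Loss of mannose gives 406 and the B ion is at 347, both far outside the isolation window. Residue migration is mainly a problem of protonated ions and is unlikely to dominate with sodium. Overnight at pH 5 is far too mild for appreciable chemical hydrolysis, and the product is a single purified isomer, so I have no mixture to resolve.

I see little risk of misassignment and will run it as planned, comparing the cross-ring patterns with both standards without demanding identical intensities. Strong 305 with 275 and weaker 245, matching the 1→6 standard, means the 3-arm was removed. Dominant 275 with little 305 or 245, matching the 1→3 standard, means the 6-arm was removed.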